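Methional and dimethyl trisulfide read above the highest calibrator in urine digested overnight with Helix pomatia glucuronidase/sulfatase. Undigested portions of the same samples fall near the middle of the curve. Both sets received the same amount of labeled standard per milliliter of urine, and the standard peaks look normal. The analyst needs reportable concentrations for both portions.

Most people first suspect contamination and repeat the digestion with fresh reagents, since neither compound has an obvious conjugation site. With the same spike, the repeat will probably fail too. Rises of tenfold or more are expected from this treatment, so the likely fault is too little standard.

Make a dedicated mixture for the digests. Multiply each untreated concentration by the urine volume, then by about 11 for methional or 16 for dimethyl trisulfide. For 10 mL of urine containing 0.4 µg/L of each before treatment, use 44 ng and 64 ng respectively. Digest new aliquots and spike after incubation. Diluting the old extract will not help, because the analyte-to-standard ratio stays the same.

These multipliers have limited support, so try several individual urines and tune toward 1:1, accepting ratios between 1:5 and 5:1. If an increase still looks suspicious, check for coelution and run urine without enzyme, enzyme in buffered water, and a digest containing azide. Report confirmed increases as material released or formed by treatment, since the precursors are unknown.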